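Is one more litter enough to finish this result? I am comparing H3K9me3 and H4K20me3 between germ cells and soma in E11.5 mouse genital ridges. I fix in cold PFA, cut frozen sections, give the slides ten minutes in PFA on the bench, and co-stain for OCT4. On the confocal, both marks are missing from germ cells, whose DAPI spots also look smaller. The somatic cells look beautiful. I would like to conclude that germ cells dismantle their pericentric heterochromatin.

Your ten minutes on the bench is the detail that matters. That is too little post-fixation for E11.5 germ cells, which can look blank while the soma stains beautifully. Another litter handled the same way could simply reproduce the artefact.

Wash spare slides in PBS and give them 30 minutes at 37 °C in fixative, for instance 4% PFA. Rinse and stain them alongside slides prepared your current way. Don't substitute antigen retrieval, as frozen sections stain without it. Why more fixation helps is unsettled, and the section evidence is modest, so that pairing is your own check.

Spend the new litter on nuclear spreads. Dissociate fresh ridges for six minutes at 37 °C with a trypsin-like enzyme, wash in PBS with 5% serum, and dry the cells slowly in 1% PFA with 0.15% Triton X-100 at pH 9.2. Compare intensities at matched settings, and claim loss only if both preparations show it. You will probably find both marks present, with H4K20me3 more reduced. Smaller DAPI spots can just reflect less pericentromere clustering.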